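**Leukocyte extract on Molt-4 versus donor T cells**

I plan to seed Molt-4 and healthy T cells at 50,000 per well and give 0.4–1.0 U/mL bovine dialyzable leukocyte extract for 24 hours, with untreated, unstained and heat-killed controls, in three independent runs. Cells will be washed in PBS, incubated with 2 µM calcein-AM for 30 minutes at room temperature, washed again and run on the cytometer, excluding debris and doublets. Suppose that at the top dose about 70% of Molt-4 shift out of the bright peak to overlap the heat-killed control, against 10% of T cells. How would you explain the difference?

Calcein-AM enters cells freely, and intracellular esterases convert it to fluorescent calcein, which stays inside only while the membrane is intact. Live cells are therefore bright, and dead cells are typically around a hundredfold dimmer.

Could the extract simply be slowing metabolism and dimming living cells? These esterases are abundant and need no ATP, and the extract is washed away before staining. A metabolic slowdown might slide the bright peak down modestly, but reaching the heat-killed position would take almost complete loss of dye conversion or retention. With 70% of cells landing there, death is the explanation.

The extract is therefore preferentially cytotoxic to Molt-4. At 1.0 U/mL for 24 hours, about 30% remain viable against 90% of donor T cells, with each figure to be read against its untreated baseline. Molt-4 are rapidly dividing leukaemic lymphoblasts with altered survival signalling, whereas unstimulated donor T cells are mostly resting, which plausibly accounts for the difference in sensitivity, although calcein does not identify the death pathway.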